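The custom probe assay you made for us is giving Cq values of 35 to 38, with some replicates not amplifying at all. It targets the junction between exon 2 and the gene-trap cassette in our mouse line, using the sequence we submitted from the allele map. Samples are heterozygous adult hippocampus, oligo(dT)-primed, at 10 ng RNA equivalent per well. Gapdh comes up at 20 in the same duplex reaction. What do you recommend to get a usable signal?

Start by running the assay in singleplex on 50 to 100 ng RNA equivalent of random-primed cDNA, keeping the RT mix to 10 to 20% of the reaction. At Cq 35 to 38 you have only a few detectable copies per well, so dropouts are expected.

The likeliest cause is a scarce transcript made scarcer by oligo(dT) priming, since the junction can lie several kilobases from the cassette's poly(A) site. Random hexamers or a cassette-specific RT primer address that, and the extra input should gain two to three cycles. Gapdh may also be exhausting the reagents. Compare old and new cDNA at equal input, in singleplex and duplex, with wild-type and no-RT controls. If singleplex wins, use separate wells or limit the Gapdh primers to about 100 to 150 nM.

The other possibility is that the spliced junction differs from the allele map. A cryptic acceptor farther into the cassette can remove your target while leaving the reporter working. Amplify cDNA from exon 1 or 2 to a few hundred bases inside the reporter's coding sequence, and sequence the products, including unexpectedly short ones. If the submitted sequence includes the acceptor's intronic portion, or splicing uses another site, the assay needs redesigning.

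If the sequence matches, dilute that product to check for 90 to 110% efficiency. Poor efficiency points to the assay itself. Good efficiency points to low expression in hippocampus, in which case use 10 to 14 cycles of targeted preamplification.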